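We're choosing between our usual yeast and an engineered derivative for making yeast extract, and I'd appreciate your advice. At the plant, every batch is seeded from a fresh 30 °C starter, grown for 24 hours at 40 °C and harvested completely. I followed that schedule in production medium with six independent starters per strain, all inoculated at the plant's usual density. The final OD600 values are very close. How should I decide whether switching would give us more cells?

Most people would first compare the final densities directly, and that is the right analysis here.

A first hot batch can mislead when the goal is sustained growth, because an advantage may emerge only after a few days of repeated dilution at high temperature. Your plant, however, starts from 30 °C every time and harvests everything a day later. The first hot batch is your whole process, and you have measured it.

Check that the readings were blanked and taken within the instrument's linear range. Plot one value per starter, then compare the two groups of six with a two-sided Welch's t-test. Calculate the 95% confidence interval for the difference and set it beside the smallest gain that would pay for changing strains.

If the whole interval falls below that gain, keep your usual yeast. If it spans that gain, run more independent batches on the same schedule. Describe the conclusion as applying to one day at 40 °C from a 30 °C starter.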